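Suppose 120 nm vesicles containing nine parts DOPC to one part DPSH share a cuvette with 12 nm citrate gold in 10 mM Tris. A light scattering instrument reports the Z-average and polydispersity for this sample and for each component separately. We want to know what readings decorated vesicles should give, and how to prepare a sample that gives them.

The instrument averages diffusion coefficients by scattered intensity. Since diffusion varies inversely with diameter, unattached components give approximately

1/Z = f/d + (1 − f)/D,

where d and D are the gold and vesicle diameters and f is gold's intensity fraction. Free gold thus pulls Z below D. Attachment instead produces one population with Z on the order of D + 2d, or about 144 nm.

Which outcome occurs depends on the contact rate, which scales roughly as exp(−U/kT) for a barrier U and thermal energy kT. The electrostatic contribution follows the product of the two surface potentials. Citrate makes gold negative and DPSH's phosphate makes the membrane negative, so the product is positive and contact is suppressed. Bond strength cannot help before contact, and screening with salt destabilizes the colloid.

We therefore reverse the membrane's sign. Prepare DOPC:DOTAP:DPSH at 65:25:10 by mass and verify a positive zeta potential. Stir 100 µL (3 mg/mL) into 220 µL of colloid (roughly 1 mM gold atoms) for two hours. Then look for increased Z, a single peak and polydispersity near or below 0.2.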